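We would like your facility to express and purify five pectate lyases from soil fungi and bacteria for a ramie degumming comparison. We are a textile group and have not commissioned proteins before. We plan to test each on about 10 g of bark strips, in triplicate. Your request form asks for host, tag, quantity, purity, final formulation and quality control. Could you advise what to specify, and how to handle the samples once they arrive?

I would request 30 mg of each enzyme, after a small expression trial. At 10 mL of liquor per gram of bark and a starting dose of 20 µg/mL, your triplicates use 6 mg, leaving enough for dose finding and a repeat.

For the host, specify E. coli BL21(DE3) for the bacterial enzymes and secretion from Pichia pastoris for the fungal ones, which often need disulfide bonds to fold. Ask for codon-optimised genes with the native signal peptides removed or replaced, and a C-terminal His6 tag, which can stay on. About 90% purity is ample. If an enzyme expresses poorly, a cruder preparation will do for screening, alongside a matching control from the host without the gene.

Have all five supplied at 1 to 5 mg/mL in 20 mM Tris, pH 7.5, with 150 mM NaCl and 10% glycerol, frozen in 1 mg aliquots. Exclude EDTA, phosphate and citrate, which tie up the calcium these enzymes need. For quality control, request an SDS-PAGE image, protein concentration and activity on polygalacturonate, including after one thaw and at your intended pH and temperature. Ask for an activity profile from about pH 4 to 10, and for spare buffer too.

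On arrival, store the tubes at minus 80 °C, or for a few months at minus 20 °C in a freezer without automatic defrosting. Thaw on ice, mix gently and dilute just before use. Keep thawed tubes refrigerated and use them within a few days.

A reasonable first trial is four hours with gentle shaking at 40 to 50 °C in 50 mM glycine buffer, pH 9, with 1 mM calcium chloride, adjusted for any enzyme that prefers milder conditions. Most such enzymes like alkali, but one whose optimum lies well away from pH 9 will be underrated there, so if your process pH can vary, also test it at its optimum. Compare equal protein doses using one well-mixed batch of bark, and measure residual gum and fibre strength. Include a buffer-only control at each pH, because warm alkali removes some gum by itself. Practising first with a commercial pectate lyase will save your samples while you settle the method.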